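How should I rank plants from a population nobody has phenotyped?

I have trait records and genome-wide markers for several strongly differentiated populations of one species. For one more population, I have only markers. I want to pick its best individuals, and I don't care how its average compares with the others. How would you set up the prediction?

Most people would start with genomic BLUP plus a fixed population factor or a few principal components (PCs), as in association mapping. Either can damage the ranking inside a new population. The factor usually costs several hundredths in correlation, possibly because it discards between-population information about alleles segregating in your target. PCs are often harmless but occasionally cost tenths, plausibly because their unshrunk slopes extrapolate badly. Random cross-validation conceals both problems because test plants have members of their own population in training.

Do this instead:

1. Adjust phenotypes for design effects, preserving genetic differences among populations.
2. Build a genomic relationship matrix G across training and target plants.
3. Fit y = μ + u + e, with Var(u) = Gσ² and only μ fixed. Rank on predicted u.
4. Compare alternatives by omitting each population entirely and correlating predictions with phenotypes within it.

Findings differ among labs, so let step 4 decide for your material. Look at the worst loss alongside the mean, and switch only for consistent improvement.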